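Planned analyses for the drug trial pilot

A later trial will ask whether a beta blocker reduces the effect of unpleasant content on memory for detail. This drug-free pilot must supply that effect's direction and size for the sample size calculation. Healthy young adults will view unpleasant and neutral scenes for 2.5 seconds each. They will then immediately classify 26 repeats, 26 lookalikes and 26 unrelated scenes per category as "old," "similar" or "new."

Pilot data will come from participants dividing lookalikes among three answers, so an effect size exists only after we decide which answer earns credit. In immediate scene tests, young adults score higher on unpleasant scenes when "similar" earns it and higher on neutral scenes when "new" does. The trial could thus be built to reduce either a benefit or a deficit, using the same responses.

We will derive two values per participant and category. One is the fraction of lookalikes labeled "similar" less the fraction of unrelated scenes so labeled. The other is the fraction of lookalikes labeled "new" less the fraction of repeats so labeled. We will report the unpleasant-minus-neutral difference and its variability for each.

If the directions agree, both will inform the sample size. If they differ, we will record that the effect depends on scoring, as neither value has a proven claim to measure discrimination better. We will then try having a fresh group choose each studied scene over its own lookalike, and fix the trial's hypothesis and size only after that test.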